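Read an acidification trace hastily, and you'll credit glycolysis to cells that have been given no sugar. With respiration blocked and energy demand forced up, they still register acid production, probably from an unidentified source or an overestimated rate. Whenever a readout responds to several things, calling it one thing makes that thing look too big.

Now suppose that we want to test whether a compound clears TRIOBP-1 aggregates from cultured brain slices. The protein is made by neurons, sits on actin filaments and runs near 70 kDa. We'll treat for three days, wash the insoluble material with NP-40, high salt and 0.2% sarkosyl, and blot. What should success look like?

You'll want to say a fainter band. But our protein has two routes into the pellet, and a change in either moves the total. Aggregates are our true glycolysis, and filament-bound protein is probably our extra acid. A compound that merely loosened actin binding could pass for a cure.

In human brain, a mild pellet may mostly contain functional TRIOBP-1, and limited evidence says it can halve where aggregates are more common. For slices that's a suspicion, and we have no equivalent of sugar-free cells to estimate the background.

So check with a harsher preparation: Triton, 1.6 molar sucrose, sixteen hours in molar salt with DNase, then two washes in 0.5% sarkosyl. Show that actin has gone and a known aggregate has stayed. Then ask whether treatment weakens the TRIOBP-1 band in that pellet.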